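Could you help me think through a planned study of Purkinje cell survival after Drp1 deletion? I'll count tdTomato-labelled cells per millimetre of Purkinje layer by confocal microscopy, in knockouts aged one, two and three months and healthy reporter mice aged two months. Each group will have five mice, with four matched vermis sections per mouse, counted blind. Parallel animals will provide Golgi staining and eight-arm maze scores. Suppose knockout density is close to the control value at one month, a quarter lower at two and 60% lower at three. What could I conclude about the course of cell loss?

The comparison depends on whether two-month controls can represent healthy mice a month younger or older. Purkinje cells are generated before birth, and their developmental death and most cerebellar growth are over by one month. Remaining growth might change linear density by roughly 5–10%. By comparison, producing a 60% fall without cell loss would require the layer to lengthen 2.5-fold. Maturation could therefore conceal a small deficit at one month, but cannot explain the three-month result, and the two-month comparison is already age-matched. Golgi and maze results are more sensitive to age, but the survival conclusion does not rest on them.

Atrophy could also alter the denominator. If the knockout layer shortened by an illustrative 10%, a density of 40% of control would represent 36% survival. Loss would then be 64% instead of 60%, leaving the pattern intact.

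Labelling could mislead if it changed over this period. However, the usual Purkinje Cre drivers have largely completed recombination by one month, and reporter activation is permanent. Late labelling would raise counts, while fading would have to make more than half of these large, bright cells invisible to explain the decline, which is unlikely.

The results would support progressive Purkinje cell loss in the sampled vermis, with little detectable at one month, about 25% by two and about 60% by three. Substantial loss begins between one and two months and continues through the third, when nearly half the remaining cells disappear. Three ages cannot fix the exact onset or firmly establish acceleration.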